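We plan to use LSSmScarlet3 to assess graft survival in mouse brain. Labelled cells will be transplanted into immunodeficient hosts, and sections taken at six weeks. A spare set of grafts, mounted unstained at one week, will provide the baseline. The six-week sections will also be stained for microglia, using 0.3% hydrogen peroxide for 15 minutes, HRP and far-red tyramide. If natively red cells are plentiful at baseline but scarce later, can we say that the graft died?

Best answer: Rejection is the explanation most readers will want to discuss, though your immunodeficient hosts make it a less pressing one. Look first at how the two time points are handled. One gets an additional chemical treatment, for a purpose unrelated to the count. Whenever that happens, damage to the label is indistinguishable from loss of the thing labelled, however innocuous the treatment is thought to be.

Only your late sections meet peroxide. Living grafted cells could therefore go dark on the bench, making survival look worse than it is, and a thriving graft could be reported as dead. If some fluorescence persisted, you would mostly see strong expressers and might wrongly infer that they survive better. So no, that result wouldn't establish cell death.

The specific problem is that 0.3% hydrogen peroxide can remove all fluorescence from LSSmScarlet proteins within 15 minutes at room temperature. That includes the versions improved for resistance to acid, guanidinium and bleaching. The precise loss in fixed grafts isn't known, so you can't apply a correction factor, and no lower dose has been established as safe.

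Stain the microglia with a far-red conjugated secondary, leave out the block, and process both ages identically. Validate this on a spare section by imaging the same grafted cells before and after, at the same settings and with a buffer-only control. Compare the ages only after confirming that the weakest cells remain countable.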